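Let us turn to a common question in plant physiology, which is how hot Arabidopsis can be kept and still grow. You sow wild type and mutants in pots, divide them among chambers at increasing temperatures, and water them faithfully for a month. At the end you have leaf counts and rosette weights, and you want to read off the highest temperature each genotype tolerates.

Your answer will depend on the moisture in the air. For any chamber above about 32°C, keep relative humidity at 80% or higher from transfer to harvest. Verify it with a logger among the pots while the chamber is hot, and humidify if it falls short.

You might object that dry air helps leaves cool themselves. It does, as long as the roots can replace what evaporates. But at 60% humidity, warming from 22 to 36°C takes the vapor pressure deficit, the air's pull on leaf water, from about 1.1 to 2.4 kilopascals. That is probably more than a seedling can sustain, however often you water. At 80%, the deficit returns to about 1.2, and plants can make leaves for a month at 36°C, although they set no seed.

Skip this, and you may put the limit around four degrees too low. Neither the exact threshold nor the explanation has been firmly tested, so when a genotype fails, hold the temperature steady and vary the humidity. Then report both numbers.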